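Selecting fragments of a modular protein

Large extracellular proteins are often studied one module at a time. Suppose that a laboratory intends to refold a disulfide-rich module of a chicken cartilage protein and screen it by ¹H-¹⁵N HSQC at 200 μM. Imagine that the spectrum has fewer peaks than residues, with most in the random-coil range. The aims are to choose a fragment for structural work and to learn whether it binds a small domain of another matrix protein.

Such a spectrum is not enough to reject a fragment. The CCP-like domain TGM-D1 of Heligmosomoides polygyrus has the same appearance after refolding, but at 20 μM in 10 mM CHAPS it yields many dispersed peaks and about the expected total. It may be a folded domain whose aggregates reveal only their mobile parts, or the detergent may support a marginal fold.

Recovery is not assured for other proteins, but these conditions are the place to begin. Dilute the module to about 20 μM, increase CHAPS gradually to 10 mM, and repeat the HSQC, checking both spread and peak count. Apply the dilution and the detergent together.

Examine binding in a separate, detergent-free sample. TGM-D1 in CHAPS appears indifferent to its candidate partner TβRI, yet without CHAPS it weakens or erases most of that receptor's backbone peaks. Accordingly, label the partner, add 1.2 equivalents of unlabeled module, and follow intensities as well as positions. Include a nonbinding control, and bear in mind that nonspecific sticking can also remove peaks.

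If the module's spectrum disperses, retain the fragment for study in CHAPS. If it stays clustered, revise the disulfide formation, refolding conditions or boundaries.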